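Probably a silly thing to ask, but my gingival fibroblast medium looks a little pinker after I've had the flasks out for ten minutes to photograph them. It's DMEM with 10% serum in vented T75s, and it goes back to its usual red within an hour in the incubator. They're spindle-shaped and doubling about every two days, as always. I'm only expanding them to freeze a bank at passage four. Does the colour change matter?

No, that's normal, and your cells are fine to bank. DMEM is buffered with bicarbonate, so when carbon dioxide escapes through the vented cap, the pH rises a little and the phenol red turns pinker. The incubator reverses it, just as you're seeing. Ten minutes of that won't trouble fibroblasts, and their usual shape and doubling time agree.

Carry on as you are, taking flasks out one or two at a time if you have many to photograph, and freeze at passage four while they're still growing, at around 80% confluence.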